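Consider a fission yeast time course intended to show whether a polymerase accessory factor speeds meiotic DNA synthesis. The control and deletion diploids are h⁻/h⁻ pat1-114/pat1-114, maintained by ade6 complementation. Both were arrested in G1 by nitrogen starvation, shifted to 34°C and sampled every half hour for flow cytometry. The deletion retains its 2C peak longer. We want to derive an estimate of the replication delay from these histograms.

A hasty analysis that discarded the lingering 2C cells as a mating-type artifact would understate the delay. To see why, let q be the fraction of cells able to receive the meiotic trigger, and r(t) the fraction of those that have replicated. For single cells starting in G1, the 4C fraction is

F(t) = q × r(t).

When starvation alone induces conventional h⁺/h⁻ diploids, q is unknown because some cells express just one mating type. Mating also adds spurious high-DNA events. That design calls for nonswitching H1Δ17 parents, with double antibiotic selection for mat1-P and mat1-M.

Here, heat inactivates Pat1 directly, bypassing mating-type control, and the h⁻/h⁻ cells have no mating partners. Thus q is close to one and the ordinary calculation applies. Allowing for cells initially at 4C gives

r(t) = [F(t) − F(0)] / [1 − F(0)].

Exclude clumps, interpolate the time at which r reaches 0.5 in each strain, and subtract the control's time from the mutant's. This delay describes Pat1-induced meiosis, which can miss Mei3's separate contribution to S-phase entry.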